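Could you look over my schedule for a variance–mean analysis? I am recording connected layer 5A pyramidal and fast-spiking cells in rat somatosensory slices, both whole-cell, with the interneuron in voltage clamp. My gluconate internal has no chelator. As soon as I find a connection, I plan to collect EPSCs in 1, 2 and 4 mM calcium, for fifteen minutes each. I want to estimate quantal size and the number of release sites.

Establish a stable period before changing calcium. Your fit assumes steady release within each block, but dialysing these pyramidal cells appears to raise release probability even without chelator. Responses can nearly double over 20–30 minutes, which would inflate your variances and distort the parabola.

Start with 50-minute recordings in constant calcium, delivering paired spikes every eight seconds. Average amplitudes in five-sweep bins and normalise to the last ten minutes. Look for growth accompanied by fewer failures and a falling paired-pulse ratio.

Next, find which cell causes it. Keep the interneuron for at least 45 minutes, then patch a new connected pyramidal cell. In other experiments, keep the pyramidal cell and change the interneuron. Expect only a new pyramidal cell to restart the rise, but do check, as support for this is slim. Related synapses cannot settle it, since the same pairing in layer 2/3 does not drift.

If that holds, wait 30 minutes from pyramidal break-in and confirm 50–100 flat sweeps before beginning your series. Discard recordings whose access resistance changes by over 15%, and label your release probabilities as plateau values.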